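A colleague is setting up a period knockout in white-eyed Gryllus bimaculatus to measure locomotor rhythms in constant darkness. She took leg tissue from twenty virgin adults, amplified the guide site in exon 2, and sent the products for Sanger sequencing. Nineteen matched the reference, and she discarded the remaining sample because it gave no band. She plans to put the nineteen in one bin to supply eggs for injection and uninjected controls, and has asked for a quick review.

Hold off on pooling. This strain can already carry a large period deletion that removes exon 2. A carrier amplifies only its intact chromosome, so all nineteen traces could look perfect with several carriers among them. Their homozygous offspring would resemble knockouts, and any among the controls would shrink the apparent effect.

The blank sample may be a genotype. Retest that animal and the others for exons 1, 2 and 3, plus an unlinked control. If exon 1 and the control work while exons 2 and 3 repeatedly fail, map the gap with more amplicons and sequence cDNA amplified between exons 1 and 16.

Most importantly, whatever that retest shows, measure exon 2 in every founder by quantitative or digital PCR against a single-copy autosomal reference. Keep animals near 1 and exclude those near 0.5. Breed single pairs, and check offspring copy number and rhythms before combining families.

The allele is documented in only one colony, at unknown frequency, so validate the assay locally and let it decide for hers.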